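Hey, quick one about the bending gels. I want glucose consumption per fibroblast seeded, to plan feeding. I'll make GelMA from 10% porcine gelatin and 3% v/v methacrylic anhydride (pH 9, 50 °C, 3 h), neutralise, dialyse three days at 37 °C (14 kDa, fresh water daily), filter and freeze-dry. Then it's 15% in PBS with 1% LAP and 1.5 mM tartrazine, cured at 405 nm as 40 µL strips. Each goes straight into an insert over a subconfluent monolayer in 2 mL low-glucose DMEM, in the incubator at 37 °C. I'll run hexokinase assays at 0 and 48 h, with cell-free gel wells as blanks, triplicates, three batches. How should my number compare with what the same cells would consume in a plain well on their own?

I first wonder what the cells under a gel receive that cells in a plain well don't. The strips go in unwashed, so leachables could reduce growth and therefore consumption per cell seeded. But 40 µL into 2 mL is about a fiftyfold dilution. Even complete release gives only about 0.02% LAP (0.7 mM) and 30 µM tartrazine. That is less LAP than is routinely used to encapsulate cells, and although the exposure here is longer, it happens in the dark, without appreciable radical generation. I'd expect substantial toxicity to need several times more. Methacrylic anhydride hydrolyses to small, soluble methacrylate, which three days of warm dialysis should largely remove before that same dilution.

Next I ask whether the blank really cancels the gel's effects on the measurement. Tartrazine absorbs somewhat at 340 nm and leaches after the zero reading, but 30 µM could mimic only a few hundredths of a millimolar of glucose, against about 5.5 mM in the medium. The strip's PBS also dilutes glucose by about 2%, or 0.1 mM. Both happen equally in the cell-free gel wells, so they subtract out, as does most evaporation if the wells are similarly placed. The cells remain on the same plastic, and a small strip above them hardly restricts their access to glucose or oxygen.

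So I expect your blank-corrected consumption per fibroblast seeded to be about the same as in a plain well with the same seeding density and medium volume. I'd calculate it as the 48 h glucose concentration in the gel blank minus that in the cell well, multiplied by the volume and divided by cells seeded. That figure includes two days of proliferation, so it is suitable for planning feeds at this density and interval.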